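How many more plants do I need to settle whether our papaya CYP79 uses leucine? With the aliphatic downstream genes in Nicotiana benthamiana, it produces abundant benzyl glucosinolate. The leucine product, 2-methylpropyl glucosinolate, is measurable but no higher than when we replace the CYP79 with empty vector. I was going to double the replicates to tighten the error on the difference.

Spend those plants on another control, because even a precise zero difference cannot exclude leucine. Active CYP79s can eliminate host background, so yours might be making that whole peak.

Run phenylalanine-using CYP79A2 alongside your enzyme and empty vector, keeping downstream genes and doses identical. Report all three unsubtracted, with detection limits. If similarly active CYP79A2 loses the peak and yours keeps it, that suggests leucine use. Suppression is thinly documented, so verify with a leucine-only microsomal oxime assay. Your answer is also pathway-dependent, so repeat with the aromatic genes, which can yield severalfold more leucine-derived product.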